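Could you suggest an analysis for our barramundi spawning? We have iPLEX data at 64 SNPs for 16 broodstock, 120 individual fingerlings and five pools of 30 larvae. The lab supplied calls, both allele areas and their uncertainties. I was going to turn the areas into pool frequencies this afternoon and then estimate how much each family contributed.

A quick ratio would count background area as real alleles, scattering homozygotes inward. For fish and pools alike, first subtract each area's uncertainty, obtaining x (A) and y (B). Exclude totals under about 3, zero any negatives, and use p = atan2(y, x)/(π/2). The benefit isn't well established, so compare plots for tighter homozygotes and nearly unchanged heterozygotes. Next, interpolate pools between each SNP's three genotype means, set to 0, 0.5 and 1, clamping outside them. Homozygotes can lie well short of the extremes, which heterozygote correction alone cannot fix.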